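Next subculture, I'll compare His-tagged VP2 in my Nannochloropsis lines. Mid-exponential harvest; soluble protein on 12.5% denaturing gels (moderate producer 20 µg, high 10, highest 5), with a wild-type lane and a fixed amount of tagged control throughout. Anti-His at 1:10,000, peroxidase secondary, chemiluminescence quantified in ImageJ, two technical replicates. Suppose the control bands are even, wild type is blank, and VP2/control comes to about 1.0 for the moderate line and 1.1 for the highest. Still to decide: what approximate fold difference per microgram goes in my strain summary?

The two bands are nearly equal in intensity, but the highest producer's band comes from a quarter as much protein. The ratios therefore need dividing by the load. The moderate line gives 1.0/20 = 0.05 control units per µg, and the highest gives 1.1/5 = 0.22, a ratio of 4.4.

Could unequal loading distort this, given that chemiluminescence is not always proportional to antigen? That matters most when a faint band is compared with a much stronger one. Here, the staggered loads put almost the same amount of VP2 in each lane, so both bands sit at nearly the same point on the response curve, alongside the control. The factor of four comes from the measured loads, and only the remaining 1.1 depends on densitometry. Even if that 10% signal difference really represented 20% more antigen, the estimate would only move to 4.8. Hiding a large difference would take outright saturation, and nothing here suggests that. With an ordinary unclipped exposure, the approximate answer holds.

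The even control bands support consistent transfer and detection, and the blank wild-type lane supports assigning the signal to tagged VP2. Two technical replicates from one harvest justify a rounded figure.

For the strain summary, I will write: "The highest producer contains roughly fourfold more VP2 per microgram of soluble protein than the moderate producer at mid-exponential phase (calculated ratio 4.4, anti-His immunoblot, two technical replicates)."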